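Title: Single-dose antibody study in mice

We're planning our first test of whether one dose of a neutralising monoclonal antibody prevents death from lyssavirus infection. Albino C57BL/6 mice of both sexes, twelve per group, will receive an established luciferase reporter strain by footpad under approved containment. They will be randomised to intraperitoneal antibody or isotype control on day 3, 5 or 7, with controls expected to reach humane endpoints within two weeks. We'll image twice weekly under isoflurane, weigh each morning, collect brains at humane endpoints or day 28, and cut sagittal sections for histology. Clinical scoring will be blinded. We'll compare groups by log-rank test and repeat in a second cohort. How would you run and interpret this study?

Footpad inoculation followed by staggered dosing should test the antibody at different stages of spread into the nervous system. Poor antibody entry into the brain might limit late treatment, but that would be a finding rather than a design fault. Reporter viruses can be attenuated, although this strain is established and concurrent isotype controls will show whether the challenge was lethal. Isoflurane exposure is shared across groups, and albino mice suit the imaging.

The harder question is what survival to day 28 means. The last group will be only three weeks past treatment. With a rough IgG half-life of one week, depending on the antibody, about an eighth of the dose could remain and still be neutralising. Virus held in check within neurons might resume spreading as that level falls, although results on such rebound differ between laboratories. Controls that die within two weeks cannot reveal this, and a second cohort stopped on the same day would reproduce the same ambiguity.

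Imaging and histology would only partly resolve it. A small infection deep in the brain or spinal cord can lie below optical detection, and brain sections omit the cord and dorsal root ganglia. Conversely, residual viral antigen would not prove that a healthy mouse was going to relapse. A fading signal therefore supports control of infection without establishing clearance.

I would run the first cohort as planned and make one change to the second: follow survivors to roughly day 90, with the necessary approval, continuing weights, scoring and occasional imaging before collecting brains. Read the first cohort as evidence of survival through day 28, and sustained survival without clinical or imaging rebound as good evidence that the dose prevents death. I am fairly confident that the design will detect a large benefit. Late relapse is probably the less likely outcome, but it is plausible enough to test because it would overturn your central claim.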